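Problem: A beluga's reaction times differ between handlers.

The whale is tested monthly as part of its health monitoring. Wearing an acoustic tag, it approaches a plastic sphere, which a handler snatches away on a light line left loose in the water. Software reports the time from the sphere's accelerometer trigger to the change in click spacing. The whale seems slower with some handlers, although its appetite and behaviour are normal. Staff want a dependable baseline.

Likely cause: Handlers leave different amounts of slack. The trigger responds to line tightening and sphere rotation, which leave the echo nearly unchanged. This head start can be around 100 ms, comparable to an echolocator's whole reaction time.

Remedy: Retime every trial from the whale's tag.

1. Filter the audio to the beluga's click band and display the envelope after each click as one column of an echogram.
2. Find where the sphere's range switches from decreasing to increasing. Use the point of this V as time zero, and recalculate the latency.
3. Exclude blurred or gentle turns, and ask handlers to pull fast enough to outrun the whale.
4. Report pull strength as RMS acceleration, with gravity removed, for the 500 ms following the first transient. Harder pulls tend to bring large responses sooner, so compare similar pulls.

Checks: Measure the trigger's lead for each handler, since a fixed subtraction cannot correct variable slack. Verify that echo strength and slope stay steady during it. If responses fall at or before zero, also report timing from the trace's first change in slope.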